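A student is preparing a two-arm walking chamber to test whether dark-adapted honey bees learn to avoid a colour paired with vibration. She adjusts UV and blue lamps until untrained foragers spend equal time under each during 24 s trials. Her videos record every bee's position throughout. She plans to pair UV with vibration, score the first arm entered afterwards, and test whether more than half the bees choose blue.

1. Why is matching time and then testing against 50:50 unsafe?

Time is roughly the fraction entering multiplied by the mean stay. UV tends to hold bees longer, so matching time dims it until it loses entries. About two thirds may choose blue first without training, which she would misread as learning.

2. How can she detect this beforehand?

She should count first entries in her videos and separately plot each arm's occupancy every second. An early blue lead followed by a crossing reveals cancelling biases. Longer retention is a plausible but unproven cause, which she can probe by counting departures from each lamp presented alone.

3. How should she set the lamps and baseline?

She should calibrate on first entry, using the final trial length. This means testing several intensity ratios, fitting the blue-first fraction against log ratio, and choosing 0.5. As this match is not established, fresh bees must give a confidence interval within a preset margin. Time will probably then favour UV. Her baseline should come from controls given identical light exposure, since exposure alone can reduce a colour's appeal.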